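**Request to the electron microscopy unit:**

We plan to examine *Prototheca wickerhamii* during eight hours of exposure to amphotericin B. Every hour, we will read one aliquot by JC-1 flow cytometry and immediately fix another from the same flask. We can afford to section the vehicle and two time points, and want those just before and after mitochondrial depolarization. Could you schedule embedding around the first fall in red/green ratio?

**Reply:**

Deterioration while samples await selection would ordinarily concern us, but immediate fixation takes care of that.

We are less comfortable with letting a proxy decide which specimens get examined. If it doesn't mark the event in your material, the informative specimens are passed over. You might wait for a fall that never comes, or label already injured cells as "before".

In this organism even CCCP, which should dissipate the potential, can drive the JC-1 ratio higher. The finding is preliminary and unexplained. Mitochondria can also be structurally damaged without a clear JC-1 response.

Before booking, run vehicle, drug and several CCCP concentrations with identical staining. Add propidium iodide to separate aliquots, since permeabilization could itself alter the signal. If CCCP clearly reduces the ratio, your selection rule is provisionally reasonable, pending confirmation with another probe that passes an uncoupler control.

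Otherwise, choose an early and a late sample by the clock, and keep the other fixed aliquots. Label the images by exposure time, and report any higher ratio as a possible mitochondrial perturbation whose direction is unknown, because our micrographs cannot supply that direction.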